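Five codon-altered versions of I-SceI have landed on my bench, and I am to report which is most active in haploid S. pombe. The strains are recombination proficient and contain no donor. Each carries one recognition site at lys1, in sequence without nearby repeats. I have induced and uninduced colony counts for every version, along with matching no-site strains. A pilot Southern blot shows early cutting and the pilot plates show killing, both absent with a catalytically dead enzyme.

The first thing to settle is where the site lies relative to essential genes, because that decides whether a cut kills. Mine is at lys1, far inside chromosome I, with essential genes on both sides.

I would distrust colony counts if the break were near a dispensable end. There, cells can lose the tip, degrade inward to a repeat, and acquire a new end by recombination, surviving with no target left. Losing everything beyond lys1 would be fatal, so that route is closed. There are also no flanking direct repeats to patch the break, and the pilot already links cutting to killing.

I'll use the counts as they are. For each version, I'll correct for dilution, divide induced by uninduced colony-forming units, and divide by the corresponding ratio from its no-site strain. That accounts for any cost of expressing the protein. The lowest normalized survival marks the most active version. If several are too close to the floor to separate, I'll repeat with shorter or weaker induction and report that ranking.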